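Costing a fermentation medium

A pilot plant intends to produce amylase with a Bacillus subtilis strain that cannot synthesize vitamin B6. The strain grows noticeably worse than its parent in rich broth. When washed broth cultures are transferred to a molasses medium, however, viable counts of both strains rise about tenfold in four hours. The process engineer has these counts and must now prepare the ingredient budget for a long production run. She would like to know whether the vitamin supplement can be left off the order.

The budget depends on whether growth will continue, and a tenfold rise represents little more than three doublings. Cells retain cofactors through washing and use them repeatedly. An initial content Q permits about log2(Q/Qmin) doublings, where Qmin is the minimum required in the new medium. Poor growth in broth does not establish that this reserve is empty, because the requirement in molasses may be smaller.

The decisive step is to deplete the inoculum. Titrate B6 in defined medium and select a concentration that lowers the mutant's yield without reducing viability. Grow both strains at this concentration and at an ample one. Transfer each culture into molasses medium with and without B6, establishing the rescue dose separately. Follow log2(final count/initial count) for at least as many generations as production requires.

If only the depleted mutant falters and B6 restores its growth, budget for the supplement. If it matches the parent throughout, growth gives no reason to buy it. Failure despite supplementation calls for checks on starvation damage and delivery. Direct evidence for this masking effect is narrow, so these controls must decide whether it applies to B6.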